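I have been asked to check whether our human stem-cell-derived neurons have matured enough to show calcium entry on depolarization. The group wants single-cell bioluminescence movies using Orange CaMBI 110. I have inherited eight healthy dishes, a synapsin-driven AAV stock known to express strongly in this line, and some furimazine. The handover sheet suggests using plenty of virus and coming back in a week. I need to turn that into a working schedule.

That week worries me most. When cells make too much of this sensor, it forms puncta. They still fluoresce, but lose most of their bioluminescence and stop reporting stimulation. I could end up calling mature neurons immature.

I will aim for day 4 after transduction, because at high doses aggregation can be extensive by day 5. Staggered transductions will supply my backups. The timing is loosely established and may differ in our line, so my own counts must decide.

From day 3, I will examine fluorescence daily at high magnification and log the punctate fraction. I will record once the signal is diffuse and a sister dish gives measurable light that rises with potassium. If that dish is dim, I must look before I wait. Faint, smooth fluorescence may justify one more day. Puncta mean a new culture, imaged sooner or given less virus.

On the day, I will mark punctate cells for exclusion before seeing any responses, and report what fraction they were. For brightness I will rely on 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. After collecting baseline frames, I will bring potassium to about 30 mM.

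The baseline will sink as substrate is consumed. Keeping recordings short, I will fit each cell's unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with starting level B₀, decay rate k and plateau P. The response is L(t)/B(t) − 1, where L is background-subtracted luminescence.

Responsive, diffuse cells should brighten modestly, since the sensor's entire range is only about threefold. A calcium-insensitive luciferase control should barely move. If I cannot find a workable window, I will try BRIC with diphenylterazine, which appears less prone to puncta.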